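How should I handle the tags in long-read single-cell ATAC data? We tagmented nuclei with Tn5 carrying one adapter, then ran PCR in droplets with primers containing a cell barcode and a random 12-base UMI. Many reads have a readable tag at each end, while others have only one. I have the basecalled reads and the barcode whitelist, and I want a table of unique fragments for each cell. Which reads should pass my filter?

Most people first treat the ends as independently primed, calculate that two UMIs should agree with probability 4^(−12), and reject agreeing pairs as artifacts. That can cost about half your usable data. **With this chemistry, expect most dual-barcode reads, perhaps four in five, to have the same UMI at both ends.**

The adapters on each strand are complementary. They probably pair into a brief hairpin, letting an untagged 3′ end copy the strand's own barcode and UMI without duplicating the insert. Different UMIs appear when a second primer tags the other end. Do not count on continued cycling to erase the matches.

1. Extract both tags and reverse-complement one. Correct the cell barcodes against each other, setting aside irreconcilable pairs as possible chimeras.
2. Plot the edit distance between each read's UMIs. Look for a tall peak at zero, an error shoulder and a smaller hump near 7–8.
3. Shuffle UMIs among reads within each cell, and choose a cutoff between the peaks that few shuffled pairs pass. Requiring identity is too strict: copies of length L at per-base error rate e agree exactly with probability about (1−e)^(2L), or 62% for your UMIs at 2% error.
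4. Keep matched, unmatched and single-barcode reads. Let the two UMIs correct each other only in matched reads.
5. Deduplicate by cell barcode and insertion coordinates. Repeated priming could give one fragment several UMIs, so count them among duplicates before trusting them.
6. Confirm that matching far exceeds the shuffled background and that the hump resembles it. Matched reads should have diverse UMIs and align once. An insert followed by its reverse complement really is an artifact. If matches are rare, check orientation and extraction first.

The mechanism is inferred from read structure, and the proportions rest on mammalian cells on one platform, so measure your own split.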